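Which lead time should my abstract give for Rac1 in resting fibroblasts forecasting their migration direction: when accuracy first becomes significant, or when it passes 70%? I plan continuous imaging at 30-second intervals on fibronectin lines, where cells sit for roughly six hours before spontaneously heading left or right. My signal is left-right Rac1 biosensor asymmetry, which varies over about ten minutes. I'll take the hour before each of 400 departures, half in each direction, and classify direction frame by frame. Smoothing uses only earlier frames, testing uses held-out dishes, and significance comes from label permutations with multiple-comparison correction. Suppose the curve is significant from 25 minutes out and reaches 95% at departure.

The classifier registers how well Rac1 asymmetry at a given time before departure agrees with the direction eventually taken. You want that to mean that Rac1 in a resting cell forecasts direction so many minutes ahead. Smoothing over earlier frames prevents later signal from leaking backward, held-out dishes guard against overfitting, balanced classes put chance at 50%, and corrected permutations handle the many time points. The association can therefore be taken seriously.

But every frame gets its position on that curve from a departure that has already happened. Someone watching a resting cell does not know that it is 25 minutes from leaving. With asymmetry varying over about ten minutes, a six-hour rest contains dozens of fluctuations, and your alignment singles out the one that ended in movement. Suppose Rac1 wanders randomly and the cell leaves whenever asymmetry crosses a threshold. Looking backward from the crossings, accuracy would be nearly perfect at departure and fade toward chance over a few fluctuation times. That could produce both 95% at departure and significance at 25 minutes, with no early commitment to a direction. Similar excursions earlier in the rest could simply reverse and say almost nothing about the eventual choice.

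Neither cutoff resolves this. The onset of significance moves with sample size, while 70% is an arbitrary point on a curve whose width may mostly reflect the signal's autocorrelation. Rac1 could well drive the choice, but its forecasting value in resting cells has not been shown.

Give neither number as a forecast lead time. Use the whole resting period from your continuous recordings, and predict at each frame, from past data alone, whether the cell will leave left, leave right or stay within a fixed horizon, counting false alarms. If held-out predictions of direction beat a baseline without Rac1, report that horizon with its accuracy and false alarm rate. If they do not, say that Rac1 asymmetry aligns with direction shortly before departure, and drop the forecasting claim.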